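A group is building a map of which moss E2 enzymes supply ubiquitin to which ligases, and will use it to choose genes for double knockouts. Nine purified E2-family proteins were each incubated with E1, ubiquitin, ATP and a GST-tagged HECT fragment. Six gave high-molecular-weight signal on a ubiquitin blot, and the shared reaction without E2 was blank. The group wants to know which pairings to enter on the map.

Enter a pairing only when the E2 forms a thioester and the signal requires its catalytic cysteine. Both conditions follow from how the blot arises.

In the expected route, ubiquitin moves from E1 to the E2's cysteine, then to the ligase, then into chains. The blot records only the end product, so write:

Signal = background + carrier contribution + noncatalytic contribution.

The last term covers anything the E2 preparation promotes without carrying ubiquitin. Omitting E2 removes both contributions, so a blank lane cannot say which mattered. Truncated HUWE1 can make chains with an unchargeable E2 variant. Evidence for this is slight and may not extend to your ligase, but the term cannot be assumed to be zero.

To remove the carrier contribution alone, change each candidate's catalytic cysteine to alanine, confirm folding, and assay it at the wild-type concentration. To verify loading, incubate each form with E1, ubiquitin and Mg-ATP without ligase. Only the wild type should gain about 8.5 kDa on a nonreducing gel, and reduction should reverse the shift.

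Wherever the mutant also makes chains, mark the pairing unresolved and postpone that knockout.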